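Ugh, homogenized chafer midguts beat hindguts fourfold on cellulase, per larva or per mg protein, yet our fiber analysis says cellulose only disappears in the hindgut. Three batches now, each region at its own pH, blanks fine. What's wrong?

Your homogenates may be counting midgut wall enzymes that never reach the fiber inside the peritrophic membrane, which no normalization corrects. The wall's share varies between species, so check yours. Slit each region and that membrane in cold buffer, rinse out all contents without scraping, and homogenize walls and contents separately. Compare contents per larva, summing the hindgut compartments.

Also, if you used CMC, you measured mainly endoglucanase, which can be abundant in the midgut while barely touching crystalline cellulose. In chafers, real fiber is digested largely by hindgut microbes, with a long residence time to help, so I'd trust the fiber result.

You may also be undercounting the hindgut. Much bacterial cellulase is bound to cells and fiber, so if you spin your homogenates and assay the supernatant, you discard it. Less likely, air exposure is reducing the activity of anaerobic systems.

To separate these, assay the walls and the contents (unspun, supernatant and resuspended pellet) from both regions on CMC and Avicel, each at about 1%. Allow 30 to 60 minutes for CMC and several hours to overnight with shaking for Avicel, with time-zero blanks and 0.02% azide to limit microbial sugar consumption. If the midgut advantage vanishes in the contents, it was the wall. If it vanishes only on Avicel, it was the substrate. If the hindgut pellet is rich in activity, use uncentrifuged material from now on.

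Should the hindgut still look weak, incubate fresh contents anaerobically with cellulose for a few days, without azide, and measure cellulose loss or short-chain fatty acids against a no-cellulose control. Intact microbes ferment sugar as fast as they release it, so this catches digestion that a reducing-sugar assay misses.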